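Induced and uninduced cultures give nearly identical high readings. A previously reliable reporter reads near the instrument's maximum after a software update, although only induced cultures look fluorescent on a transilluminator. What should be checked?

The detector is most likely saturating because the update reset the gain or switched on automatic gain. The transilluminator result suggests that induction is still working.

1. Compare the current protocol with an old data file, which often records the settings. Restore the previous fixed gain, or set it so that your brightest induced well reads about 70% of maximum. Check integration time and flash count too.
2. Read one plate containing medium alone, nonfluorescent cells, and both cultures undiluted and diluted tenfold and a hundredfold. If the cultures separate on dilution or at lower gain, you've confirmed saturation.
3. If even the medium reads near maximum at low gain, check the wavelengths, bandwidths and filter assignments. Overlapping excitation and emission bands let scattered light swamp the signal. For GFP, about 485 nm excitation and 520 nm emission with narrow bands is typical.
4. If the settings match, inspect the raw counts, since the update may have changed scaling or the exported channel. Also confirm the plate type and top or bottom reading.

If a fluorescein dilution series still reads flat, send those data to the manufacturer and ask about recalibration or a rollback, using another reader meanwhile.

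Saturated readings can't be rescued, so remeasure those samples. Once it works, save the protocol and keep a fluorescein reference reading to check after future updates.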